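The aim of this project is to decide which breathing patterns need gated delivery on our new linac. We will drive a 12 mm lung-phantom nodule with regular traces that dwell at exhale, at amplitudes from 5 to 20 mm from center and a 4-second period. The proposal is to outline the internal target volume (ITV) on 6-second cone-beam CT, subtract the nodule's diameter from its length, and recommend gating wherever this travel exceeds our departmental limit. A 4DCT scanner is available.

Before any travel estimate enters the gating decision, we will check its fast scan against 4DCT and a cone-beam scan of about 60 seconds. With large, exhale-weighted motion, a fast-scan envelope can collapse to little more than the target. Subtracting the diameter would then give almost no travel, and the traces most in need of gating would appear to need it least.

This collapse is known for a solid 2 cm sphere with regular cos⁶ motion on Ethos HyperSight, where it begins between 10 and 15 mm amplitude. For our scanner and smaller nodule it is a risk to be tested, and we will not assume that 10 mm is safe.

1. We will acquire a 4DCT and a slow scan for every trace, accepting the extra time and imaging dose. At the largest amplitude, we will take three fast scans alongside the slow one.
2. An observer blind to the settings will contour at −600 HU, editing at level −375 HU and width 625 HU. The observer will repeat this at a lower threshold, since the abrupt loss may come from a faint tail falling below the cutoff.
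3. We will register on the phantom body and compare each contour with the 4DCT maximum intensity projection and the known path. The expected length is the diameter plus twice the amplitude, or 52 mm at our largest setting.
4. If only the lower threshold recovers the path, we will revise and validate our contouring. If only the slow scan does, we will retest at smaller amplitudes to find the fast scan's limit.
5. We will calculate travel as the verified envelope length minus 12 mm, and compare that with the departmental limit.

No ITV will be reduced, and no trace excused from gating, on a fast scan alone. For large motion, the recommendation will rest on the 4DCT ITV, confirmed with the slow scan.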